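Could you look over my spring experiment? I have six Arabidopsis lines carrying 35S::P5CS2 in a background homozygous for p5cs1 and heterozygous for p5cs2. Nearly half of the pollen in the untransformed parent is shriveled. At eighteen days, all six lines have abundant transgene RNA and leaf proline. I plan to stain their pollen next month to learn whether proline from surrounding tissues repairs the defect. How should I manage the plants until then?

Ordinarily you would avoid stress and discard silenced lines, but 35S-driven P5CS can shut down around flowering, potentially leaving all six uninformative. Instead, water with 100 mM NaCl (5.84 g per liter) twice weekly from flowering onset until you finish. Grow wild type, parent and transgenics with and without salt, which also induces native P5CS1. Trust a failed rescue only if floral proline in salted transgenics clearly exceeds the salted parent's and approaches unstressed wild type. This check matters because the evidence comes from one group. Lower the dose if wild-type pollen suffers.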